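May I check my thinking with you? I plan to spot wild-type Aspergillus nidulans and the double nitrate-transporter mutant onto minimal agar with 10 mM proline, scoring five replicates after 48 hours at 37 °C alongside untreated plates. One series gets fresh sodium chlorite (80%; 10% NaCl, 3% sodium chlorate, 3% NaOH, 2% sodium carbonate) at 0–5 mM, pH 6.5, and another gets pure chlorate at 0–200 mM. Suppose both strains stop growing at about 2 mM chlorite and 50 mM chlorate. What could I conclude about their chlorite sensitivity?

If the conclusion proved wrong despite healthy untreated plates, the hidden step would most plausibly lie in what the chlorite plates actually contained. Untreated controls cannot distinguish chlorite from its impurities, and chlorate is itself toxic to Aspergillus.

The quantities settle this. Supplying 2 mM sodium chlorite takes about 226 mg of the 80% reagent per litre, bringing roughly 6.8 mg of sodium chlorate, or 0.06 mM. That is about 800 times below the 50 mM needed to stop growth. Even complete conversion of the chlorite could yield no more than about 2 mM chlorate. The accompanying salt, about 0.4 mM, and alkali, about 0.2 mM, are negligible at pH 6.5.

Chlorite could also be partly consumed in warm agar. Fresh reagent and near-neutral pH limit this, and any loss would affect both strains equally while making chlorite appear less potent. It could shift the nominal threshold but would not explain away the difference from chlorate.

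A remaining error would be to overextend the mutant comparison. The nitrate transporters are nitrate-inducible, so expression on proline alone is probably low, and equal sensitivity cannot show that they are incapable of carrying chlorite.

The supported conclusion is that chlorite itself inhibits both strains at about 2 mM, making it roughly 25 times more potent than chlorate on a molar basis. Deleting both transporters gives no detectable protection, so neither is required for chlorite toxicity on this proline medium.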